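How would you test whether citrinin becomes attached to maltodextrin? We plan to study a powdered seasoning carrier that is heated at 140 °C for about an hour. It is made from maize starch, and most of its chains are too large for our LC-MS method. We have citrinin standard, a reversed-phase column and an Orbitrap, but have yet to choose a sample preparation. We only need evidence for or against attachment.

Best answer: When a material is too large to measure, you can either imitate it with something small or react it first and cut it up afterwards. Imitation saves work, but changes the reaction partner, so a negative may say nothing about the original. For your glucose chains the customary imitation is methyl glucoside, and it could make a reactive carrier look inert.

With citrinin, that compound causes unexplained degradation and hardly any detectable conjugate, whereas real starch gives conjugates after digestion. Maltodextrin may well behave like starch, but check by running the two side by side.

Dry 200 µg citrinin onto 100 mg of each and heat uncapped under your process conditions, with carbohydrate-only and toxin-only controls. Add 2 mL water and 100 µL heat-stable α-amylase, digest at 95 °C for 30 minutes, and clean up with four volumes of acetonitrile. Centrifuge and dilute to 40% acetonitrile. Don't rely on the intact ester, which barely shows. Search for products missing both water and CO₂, at m/z 369.154 and 531.207, eluting ahead of citrinin.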